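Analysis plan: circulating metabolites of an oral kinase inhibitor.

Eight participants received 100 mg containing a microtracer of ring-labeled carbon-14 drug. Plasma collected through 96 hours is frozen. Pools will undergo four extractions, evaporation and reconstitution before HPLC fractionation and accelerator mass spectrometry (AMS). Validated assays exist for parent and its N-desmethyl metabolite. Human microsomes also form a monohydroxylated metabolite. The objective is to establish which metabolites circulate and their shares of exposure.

This drug undergoes both hydroxylation and N-demethylation, so the hydroxylated species may be an N-hydroxymethyl intermediate. Lengthy preparation could convert it to the N-desmethyl metabolite through formaldehyde loss. Recovery would remain high, the profile would look normal, and LC-MS of that extract would agree with it. The metabolite list will therefore remain provisional until step 3 is complete.

1. Before pooling, we will set aside untouched frozen aliquots covering 0 to 96 hours.

2. We will list metabolites from in vitro, animal and earlier clinical work, with plausible breakdown products. A glucuronide lacking its hydroxylated precursor will prompt a search, without proving that the precursor circulates.

3. Reserved aliquots will be thawed, precipitated once in the cold and analyzed promptly, without evaporation, by high-resolution LC-MS alongside the AMS extract. We will seek every candidate, including parent plus 15.995 Da and minus 14.016 Da, confirming each by retention time and fragmentation.

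4. We will compare metabolite-to-parent signal ratios. Disappearance with full processing will indicate a preparation artifact. Conversion will be tested by taking blank plasma spiked with microsomal incubate through both procedures.

5. For parent and N-desmethyl metabolite separately, we will divide the validated assay AUC by the radioprofile AUC over the same interval. A distinctly lower ratio for the metabolite will suggest inflation. Agreement will not exclude conversion that is small or common to both methods.

6. Anything found only in fresh aliquots will be reported as circulating but unquantified, and its product as a possible sum of both. Because LC-MS responses differ between compounds, quantification will require a calibrated, stability-controlled assay. Unchecked absences will read "not detected in processed extracts." Missing metabolites shown to survive storage and workup will be reported as below the detection limit.

Evidence for this loss is limited to one drug, so we will assume no particular extent of conversion.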